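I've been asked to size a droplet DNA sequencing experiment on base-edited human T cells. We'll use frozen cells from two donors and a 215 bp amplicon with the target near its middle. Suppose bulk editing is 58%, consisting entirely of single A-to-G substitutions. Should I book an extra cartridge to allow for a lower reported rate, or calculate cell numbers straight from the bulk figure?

Edited and unedited molecules will be amplified together before anything is tallied. Whenever one kind survives such processing less well, it looks rarer than it is. I know that droplet assays can do this to Cas9 edits: deletions of more than about 40 bp in a short amplicon can be under-reported although both primers still have their sites, probably because the shortened products are poorly recovered. With such alleles and an untested amplicon, I'd budget on small indels only.

That problem requires an edit that shortens the product, and mine remove nothing. Edited and unedited alleles both give 215 bp, differing at one base far from either primer. There is no deletion class to subtract.

I'll calculate from 58%, with the ordinary allowance for cells that fail genotyping, and leave the extra cartridge unbooked.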